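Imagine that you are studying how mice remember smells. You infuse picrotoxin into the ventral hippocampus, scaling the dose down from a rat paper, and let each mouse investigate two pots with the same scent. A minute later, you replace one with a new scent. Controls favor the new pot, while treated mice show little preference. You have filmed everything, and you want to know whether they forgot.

First, score the films for twitching, shaking and convulsions, and compare initial sniffing times. In rats, supposedly subconvulsive ventral doses of 100–150 ng per side can produce seizure signs in most animals and reduce sampling, without aversive stress. Either could masquerade as forgetting. If you find them, report them and lower the dose. Include a muscimol comparison too, because dorsal inactivation can impair rats' object recognition even at one minute. Findings vary between laboratories and may not transfer to mice or odors, so run your own pilot.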